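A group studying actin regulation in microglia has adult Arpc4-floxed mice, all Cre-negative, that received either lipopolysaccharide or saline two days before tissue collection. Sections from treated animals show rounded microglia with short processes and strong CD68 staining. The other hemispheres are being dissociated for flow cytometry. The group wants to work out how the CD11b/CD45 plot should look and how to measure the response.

A hasty analysis would copy a tight saline gate onto the treated samples and lose microglia that had become brighter. The right gate follows from how the signals arise.

Each cell's position reflects how much antibody it binds, and thus its surface CD11b and CD45. Resting microglia are CD11b-positive and CD45-low. Acute inflammation commonly raises both proteins, so their cloud should move upward on both axes.

That reasoning can fail when microglia develop without Arp2/3. Such cells look reactive but can stay CD45-low while some lose much of their CD11b. These mice, however, have no Cre. Their floxed gene remains functional, and the stimulus is ordinary adult inflammation, so the conventional prediction and gates apply.

1. Select live, single CD45-positive cells, because dead cells and doublets can appear falsely bright.
2. Exclude cells positive for CD3, CD19, Ly6C or Ly6G, since blood leukocytes could otherwise inflate the apparent CD45 rise.
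3. Locate CD11b background with a fluorescence-minus-one control, and view both groups at identical settings.
4. Draw the usual CD11b-positive, CD45-low-to-intermediate gate, wide enough to contain the shifted cloud. Keep any distinct CD45-high population separate, since it may contain macrophages.
5. Record each mouse's median CD45 and CD11b intensities. A median is a suitable summary of a single cloud.
6. For each marker, calculate fold change as that mouse's median divided by the average of the saline medians. Compare groups using mice as the replicates.

Ratios consistently above one support the expected response, whose size will depend on dose and timing.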